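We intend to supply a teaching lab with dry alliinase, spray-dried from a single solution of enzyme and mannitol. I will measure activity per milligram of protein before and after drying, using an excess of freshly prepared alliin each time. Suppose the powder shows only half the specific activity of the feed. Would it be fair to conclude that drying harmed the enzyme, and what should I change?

Yes, that would be lost enzyme activity, and the carrier is the thing to change.

Low allicin output can mislead when alliin and alliinase travel through the dryer together. In maltodextrin at equal flows, putting the enzyme in the inner channel of a three-fluid nozzle leaves the powder short of usable alliin, which is easily mistaken for enzyme damage. Your assay supplies fresh substrate in excess, however, so a shortage of alliin cannot explain a slower rate. Expressing activity per milligram of protein also accounts for material left behind in the dryer.

Losing about half is what you should expect from alliinase in mannitol. In maltodextrin it keeps nearly all its activity through mild conventional spray drying, so your single feed can stay.

Make up the enzyme in 3% w/w maltodextrin, set the inlet to 120 °C and hold the outlet to no more than 50 °C. Assay the feed and powder as you intended, and pack the product sealed and dry. Record the drop as inactivation and replace the mannitol.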